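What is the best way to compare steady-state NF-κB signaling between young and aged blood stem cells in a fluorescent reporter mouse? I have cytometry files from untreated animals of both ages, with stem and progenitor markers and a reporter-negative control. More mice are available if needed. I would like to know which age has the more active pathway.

**Best answer:** Most people would set a threshold on the negative control and compare percent positive. That can rank the ages backwards. Low, persistent signaling may sit under the threshold, while the most activated aged stem cells may mature into something you no longer gate.

Rank them with endogenous measurements on fresh cells instead. Use Ser536-phosphorylated p65 in pooled Lin− Sca-1+ c-Kit+ (LSK) cells, plus stem cell Il6 mRNA and surface TLR4 and IL-6R.

Then work out what the reporter means. Tabulate stem cells and multipotent progenitors separately for each mouse, looking for a shortfall confined to aged stem cells. Test inducibility by incubating matched LSK samples for eight hours with and without LPS (200 ng/ml) and Pam3CSK4 (1 µg/ml). Test fate by growing 500 positive or negative stem cells in methylcellulose for twelve days and replating 5,000 cells. The deficit equals 1 − (positive / negative secondary colony counts).

If aged cells have higher endogenous activity, normal induction and a bigger deficit, fewer positives plausibly reflects their loss. Only fate tracing would establish that, and more sensitive reporters may show no reversal.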